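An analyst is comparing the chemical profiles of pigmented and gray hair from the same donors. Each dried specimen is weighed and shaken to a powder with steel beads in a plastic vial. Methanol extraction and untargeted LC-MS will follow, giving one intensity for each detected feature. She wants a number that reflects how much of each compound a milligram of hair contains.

Model a feature's intensity as I = k × c × m × s + b, where k is instrument response, c is concentration, m is extracted mass, s is the fraction surviving ion suppression, and b is background.

Beads scratch even good vials, so adding methanol there releases contaminants that raise b and can lower s. Blanks estimate b but cannot reveal s. Changing vials reduces m, which is measurable.

Therefore, pour the dry powder into a clean, tared tube, weigh it, and only then add solvent. After blank filtering, compare I/m, using the transferred mass.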